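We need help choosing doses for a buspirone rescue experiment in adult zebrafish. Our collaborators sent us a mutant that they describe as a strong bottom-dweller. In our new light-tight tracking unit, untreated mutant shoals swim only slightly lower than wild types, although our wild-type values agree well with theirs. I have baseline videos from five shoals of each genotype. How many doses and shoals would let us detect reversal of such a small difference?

Hold off on dosing until you know whether your unit has removed the behaviour you hope to treat. Cover can make a severe bottom-dweller look normal, leaving a drug almost nothing to reverse. Agreement between wild types is no reassurance, since they may be indifferent to the change.

First, film untreated fish of both genotypes in the unit and on an open table in mid-room, with the tank uncovered. Keep the tank, water level and, where possible, brightness constant. Use fresh shoals of ten, with five minutes of acclimatisation and ten of recording. Average top, middle and bottom occupancy per shoal, find the mutant-minus-wild-type gap in each setting, and test the difference between those gaps.

If a large gap appears in the open, run the dose series there with vehicle controls, sizing it from that gap and the variance between shoals. Keep scoring the top third, because crowding at the surface need not mean relief from anxiety.

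Masking has been seen in just one gene family. Comparing covered and exposed home tanks offers a quick check on yours.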